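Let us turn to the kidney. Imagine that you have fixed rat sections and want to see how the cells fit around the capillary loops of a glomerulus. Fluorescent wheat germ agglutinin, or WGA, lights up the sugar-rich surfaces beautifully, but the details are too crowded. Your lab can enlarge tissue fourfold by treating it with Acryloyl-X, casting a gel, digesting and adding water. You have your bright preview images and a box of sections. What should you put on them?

You should put on biotinylated WGA, and I want you to understand why. Your preview shows that the lectin binds sugar. It does not show that the lectin will stay in a gel. Acryloyl-X gives proteins a handle by reacting with amines, mostly on lysines, and WGA has few of those. Much of it seems simply to rinse away.

Write this down: final average brightness equals initial brightness times R over E cubed. E is the linear expansion, and R is the share of label you keep. Everyone remembers to divide by 64. People then forget R, or take one half from their antibody work, and neither is justified here.

So we make a copy of the pattern that the gel can hold. The amounts I give you are places to begin, not tested optima. First, permeabilize lightly, apply the biotinylated lectin at 5 to 20 micrograms per milliliter at least overnight, and wash well. Second, apply acrylamide-modified streptavidin at 10 to 20 micrograms per milliliter overnight, and wash again. Why now? Its acrylamide groups must be there during polymerization. After that, the lectin can go and the copy stays. Keep free biotin away, because you need those empty binding sites.

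Third, do your usual Acryloyl-X treatment, gelation and digestion. Fourth, wash out the enzyme and add a biotin-coupled fluorophore at about one micromolar overnight. This dye never faces the polymerization chemistry. Wash, and expand.

Will it work in your kidney? It has worked in mouse brain, but labs have had mixed success, so check. Run a section without lectin, especially as kidney is rich in endogenous biotin. Run a directly labeled one too, and estimate its R by dividing total signal after expansion by total signal before, with background removed, for the same piece of anatomy at the same settings.

Finally, pick your exposure on the expanded sample and focus through it. Expect somewhat sparser labeling. If only the faces glow, section thinner or incubate longer. If all of it is faint, try digesting for less time.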